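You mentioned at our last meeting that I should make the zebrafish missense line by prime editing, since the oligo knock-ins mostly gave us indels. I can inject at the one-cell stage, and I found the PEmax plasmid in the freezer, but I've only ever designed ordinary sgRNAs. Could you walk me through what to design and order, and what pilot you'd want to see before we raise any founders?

Order synthetic pegRNAs and use the PEmax plasmid as a template for mRNA, since injected plasmid expresses late and mosaically. Sequence it first and check for a usable T7 promoter, as some versions need that supplied by PCR. You'll need a kit for making capped, polyadenylated RNA, and primers for a roughly 200 bp amplicon.

Sequence the target in your breeding fish before designing, because polymorphisms are common. A pegRNA is an sgRNA with a 3' extension containing a template for the edit, followed by a primer binding site that pairs with the nicked strand. The nick falls three bases before the PAM, and your change must lie downstream, ideally within 10 bases. Start with a binding site of about 10 nucleotides and a template running about 10 past the edit. Avoid C as the extension's first base, and destroy the PAM silently if possible. Use PrimeDesign or PRIDICT to choose three or four designs, and order them with chemically protected ends. Skip the nicking guide for now, since it adds indels.

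For the pilot, inject about 1 nL into the cell, starting around 300 ng/µL mRNA and 100 to 200 ng/µL pegRNA. Aim for 100 embryos per design, split between 28.5 and 32°C, since warmth often helps. Keep uninjected siblings, and test each spacer as an ordinary sgRNA with Cas9 to expose dead sites. At two days, amplicon sequence three pools of ten per condition, then about 16 single embryos from the best. Sanger sequencing will miss low-level editing.

I'd want mostly normal embryos, precise edits averaging a few percent with some individuals above 5%, and a clearly better ratio of edits to indels than the oligos gave. If you're below 1%, try purified editor protein or PE7 before scaling up. Once it passes, raise 60 to 100 fish, screen their sperm or outcross embryos, and confirm the allele by sequencing F1 carriers.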